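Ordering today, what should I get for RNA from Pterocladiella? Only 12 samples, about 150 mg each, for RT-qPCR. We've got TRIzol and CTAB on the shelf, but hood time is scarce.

Order a 50-prep Qiagen RNeasy Plant Mini Kit, the RNase-Free DNase Set and DTT. Agar-producing reds like Pterocladiella usually yield more with quick guanidine lysis and a column than with CTAB/LiCl, so you shouldn't need a specialist polysaccharide kit. Using DTT instead of mercaptoethanol keeps the extraction out of the hood.

1. Grind about 50 mg finely in liquid nitrogen, saving the rest for repeats.
2. Lyse in RLT with 40 mM DTT at room temperature, since heat releases agar, and spin out debris before the shredder column.
3. Digest DNA on the column and elute in 30 µL.

Try spare tissue first, checking a cDNA dilution series for inhibition and including a no-RT control. If the lysate gels or yields are poor, try the included RLC buffer. As a last resort, use your CTAB with chloroform in one hood session and finish on the same columns. I'd skip TRIzol, which tends to carry over polysaccharides.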